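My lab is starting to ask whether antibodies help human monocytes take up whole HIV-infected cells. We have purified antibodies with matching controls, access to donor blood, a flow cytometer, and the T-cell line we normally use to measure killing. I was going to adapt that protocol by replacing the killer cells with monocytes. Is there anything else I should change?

Replace the targets too, making primary CD4+ T cells your default. Lines such as CEM-NKr can be readily killed yet resist ingestion, probably because they outsize monocytes, leaving effective antibodies looking inert.

Use activated primary cells when 10–40% are p24-positive. Combine 30,000 antibody-coated targets with 90,000 labeled monocytes for three hours, then measure the percentage of monocytes containing p24, minus the irrelevant-antibody background. The evidence is limited and varies by laboratory, so test your line directly against primary cells before believing any negative it gives.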